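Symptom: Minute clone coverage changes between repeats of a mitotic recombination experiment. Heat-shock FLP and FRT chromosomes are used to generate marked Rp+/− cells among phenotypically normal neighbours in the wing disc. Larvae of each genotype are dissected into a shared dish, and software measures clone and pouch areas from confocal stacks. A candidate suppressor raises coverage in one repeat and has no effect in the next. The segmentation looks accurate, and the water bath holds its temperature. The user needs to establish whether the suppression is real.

The first thing to suspect is a changing mixture of males and females. Minute cells occupy substantially less of the pouch in males, whether the clones come from mitotic recombination or from a flip-out cassette. The two distributions can be almost separate, so a dish rich in females can look rescued. Accurate segmentation cannot correct this, and combining more repeats leaves the sexes mixed.

To resolve the problem, proceed as follows.

1. Repeat the cross and sex the larvae before dissection. Keep males and females in separate dishes, or use only one sex. Do not assign sex to old images from their coverage values.
2. Heat-shock controls alongside the suppressor every time, and compare only discs of matching sex and batch.
3. Express coverage as loser area within the pouch divided by pouch area.
4. Compare control males and females from a single vial to find the size of the gap in your system. This check matters because the supporting evidence comes from one laboratory.
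5. Stain for apoptosis and image down through the basal surface, where dying cells accumulate. Score the dying fraction of losers within about 8 µm of winners, and score clone centres separately. Border death has no detectable sex difference and is fairly steady between batches.
6. Accept an effect on coverage if it recurs within one sex. Attribute it to reduced competitive killing only if border death also falls. Otherwise, consider a change in growth.

If uneven induction remains a concern, test neutral clones and an autosomal hs-FLP. Expect the sex gap to be absent in the former and to persist with the latter, which argues against FLP dosage.

Continue sorting in rescued backgrounds, since the gap remains even when Xrp1 is reduced. Its cause is unknown, so avoid describing males as more competitive, and do not assume the same direction in other tissues or in Myc supercompetition.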